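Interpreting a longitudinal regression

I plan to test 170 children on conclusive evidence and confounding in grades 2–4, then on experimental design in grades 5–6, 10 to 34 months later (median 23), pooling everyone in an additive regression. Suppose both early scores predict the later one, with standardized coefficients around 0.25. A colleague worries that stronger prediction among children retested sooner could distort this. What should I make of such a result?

I imagine two children with the same early scores. One returns after ten months, much the same reasoner as before. The other has nearly three years of lessons and maturation, giving her more opportunity to change places with her peers. Prediction could well be weaker for her, so the colleague's mechanism is reasonable.

What would it do to the pooled result, though? The coefficient would be approximately a weighted average across intervals. As a rough illustration, 0.35 at short intervals and 0.15 at long ones would average about 0.25, which is still a fair summary. For it to mislead seriously, prediction would have to be concentrated in the earliest returners and vanish for the rest. With half the children waiting at least 23 months, that requires very strong early prediction and a steep collapse, which seems unlikely for reasoning skills.

I also notice that children retested sooner were probably older at first testing, and so probably scored higher. That could shift the coefficients, but the later test falls within just two grades, limiting the age advantage that carries into the outcome. Including initial grade and interval would check this.

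I would take the result as showing that both early abilities modestly predict later experimental design, each allowing for the other, over about two years on average. Unequal follow-up is unlikely to overturn that. I would report score-by-interval interactions as a sensitivity check, remembering that 170 children give limited power for them, and describe the association as predictive without claiming causation.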